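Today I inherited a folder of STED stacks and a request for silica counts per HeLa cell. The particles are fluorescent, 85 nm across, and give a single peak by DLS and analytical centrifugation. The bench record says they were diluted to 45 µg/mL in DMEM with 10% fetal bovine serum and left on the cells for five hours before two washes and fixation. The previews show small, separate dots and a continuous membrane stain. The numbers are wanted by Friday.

Is there any reason these would be uncountable? The case I know of is silica applied without serum. It can pile up into micrometre-scale clumps on the cell surface even when the sizing instruments show a clean suspension, and then the detector saturates and watershed has nothing to split. But these cells received their particles in 10% serum, so that cause is absent, and the separate dots in the previews agree. I can use the stacks as they are.

I'll deconvolve both channels and set Otsu thresholds. From the membrane channel I'll make a filled outline of each cell, and in the particle channel I'll separate touching signals by watershed. Anything entirely inside the outline gets counted, while anything crossing it is left out.

My table will list objects per cell, with the mean and spread. At 85 nm most objects should be single particles, although I'll keep the two terms distinct. I'll put the medium, dose, and exposure time in the caption, and start the batch this afternoon.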